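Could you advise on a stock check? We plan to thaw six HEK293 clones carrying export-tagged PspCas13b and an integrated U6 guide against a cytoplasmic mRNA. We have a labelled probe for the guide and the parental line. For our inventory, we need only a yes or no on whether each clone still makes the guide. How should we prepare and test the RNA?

You would be measuring production of something that works in another compartment, and a molecule can be plentiful without ever getting there. U6 guides do remain mostly nuclear, which weakens cytoplasmic Cas13 and is why exported U1 guides are preferable when activity matters.

Retention can mislead you only if your answer depends on location, though. Yours concerns existence, and a guide in the nucleus counts as much as one outside.

Lyse whole cells in phenol–guanidinium reagent and recover total RNA, including the small species. Run a denaturing polyacrylamide northern blot with parental RNA alongside and a loading control. Score a guide-sized band absent from the parent as yes.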